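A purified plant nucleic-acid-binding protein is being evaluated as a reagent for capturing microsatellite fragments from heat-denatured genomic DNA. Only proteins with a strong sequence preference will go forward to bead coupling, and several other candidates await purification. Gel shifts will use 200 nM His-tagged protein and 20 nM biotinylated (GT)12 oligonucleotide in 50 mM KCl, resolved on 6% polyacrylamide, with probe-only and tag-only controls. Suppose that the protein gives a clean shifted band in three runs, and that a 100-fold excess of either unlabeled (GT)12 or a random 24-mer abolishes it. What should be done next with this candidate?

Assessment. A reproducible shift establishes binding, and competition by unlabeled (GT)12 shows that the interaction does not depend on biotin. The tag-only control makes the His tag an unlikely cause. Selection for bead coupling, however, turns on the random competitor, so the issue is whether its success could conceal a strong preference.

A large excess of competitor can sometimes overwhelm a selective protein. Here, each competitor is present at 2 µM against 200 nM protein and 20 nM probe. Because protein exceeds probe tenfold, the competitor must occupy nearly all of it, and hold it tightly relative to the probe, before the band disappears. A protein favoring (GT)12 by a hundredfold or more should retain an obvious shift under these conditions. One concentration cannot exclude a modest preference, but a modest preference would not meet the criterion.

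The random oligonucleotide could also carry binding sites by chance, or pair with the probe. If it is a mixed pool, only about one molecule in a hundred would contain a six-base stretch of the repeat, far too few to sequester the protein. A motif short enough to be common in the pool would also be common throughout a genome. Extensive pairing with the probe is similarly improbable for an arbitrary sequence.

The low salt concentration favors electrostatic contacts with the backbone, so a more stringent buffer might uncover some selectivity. Selectivity could also lie in a sequence that was never tested. What else would the beads encounter at a GT microsatellite? Denatured DNA contains the AC strand in equal amount, and these gels say nothing about it.

No calculation can supply that affinity. Experimental evidence, although sparse, shows that a protein readily competed by random DNA can nevertheless be strongly selective and bind the opposite strand far better than the probe. Calling this protein nonspecific would therefore risk losing a good capture reagent.

It should be retained for direct binding measurements on (AC)12, (GT)12, the duplex and matched scrambled controls. Bead coupling should follow only if either repeat strand has a much lower apparent dissociation constant than its scrambled counterpart.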